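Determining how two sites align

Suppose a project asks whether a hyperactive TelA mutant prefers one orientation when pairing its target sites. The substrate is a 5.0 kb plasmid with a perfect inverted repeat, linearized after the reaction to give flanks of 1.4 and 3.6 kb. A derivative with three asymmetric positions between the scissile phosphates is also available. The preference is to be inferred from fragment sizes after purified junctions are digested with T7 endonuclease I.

First establish whether the digest preserves any orientation information. Conventional two-strand cleavage would give 5.0 kb products, or 2.8 and 7.2 kb products where like arms are joined. With this mutant class and a perfect repeat, however, expect mainly 1.4 and 3.6 kb. The junction behaves as though all four strands were severed, even under mild conditions. Both orientations release identical single arms, so these bands cannot show a preference.

The derivative offers no guarantee. One and the same three-position site can yield clear two-arm products or mainly single arms, for unknown reasons.

Make junctions from both plasmids with your mutant and digest them identically. Then lower the nuclease dose and sample over time, looking for 2.8, 5.0 and 7.2 kb. Include nuclease-free junction to detect ordinary telomere resolution products, and digested linear substrate to detect cutting of the site itself.

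If only single arms appear, report the orientation as undetermined. This behaviour is known only from qualitative gels in one system, and overdigestion has not been ruled out.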